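Antibody staining is meant to reveal where particular sugars lie in a plant cell wall. Yet the salty buffer suited to one antibody family can leave others labelling faintly, probably by weakening their grip. The observer may report a scarce sugar when the washes simply need less salt.

Warm storage tests are meant to reveal how a folded protein ages. In buffer containing the solubilising detergent CHAPS, however, a protein may be partly unfolded from the start, probably because detergent stabilises its exposed oily interior. The mechanisms differ, but each method treats an abundant additive as inert when it may be shaping the result.

Exercise

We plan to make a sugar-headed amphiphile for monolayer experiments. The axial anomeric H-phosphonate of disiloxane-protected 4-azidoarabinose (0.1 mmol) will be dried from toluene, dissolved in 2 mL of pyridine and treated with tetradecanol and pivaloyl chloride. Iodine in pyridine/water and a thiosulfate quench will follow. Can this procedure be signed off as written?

Solution

One substance bathes the reactants from start to finish, and at that concentration a modest chemical tendency can rival the intended reaction. Where the other methods have salt or detergent, this has pyridine. Its particular tendency is nucleophilic attack: it can push the activated phosphorus group off the anomeric carbon, making an N-glycosyl pyridinium salt a major by-product. We would lose amphiphile and might blame the long-chain alcohol. Since a bond is broken, changing the medium afterwards cannot help.

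Amend the procedure before signing. Dissolve the sugar in 2 mL of dry 2,6-lutidine, a base too crowded to attack readily. Add five equivalents of alcohol, stir for ten minutes, and add 4.5 equivalents of pivaloyl chloride dropwise. Monitor by ³¹P NMR for about 22 hours, stopping at completion because the disiloxane opens on prolonged reaction. Oxidise for an hour at 0 °C with 1.5 equivalents of iodine in 1 mL of 50:1 lutidine/water, and plan on roughly 40% yield.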